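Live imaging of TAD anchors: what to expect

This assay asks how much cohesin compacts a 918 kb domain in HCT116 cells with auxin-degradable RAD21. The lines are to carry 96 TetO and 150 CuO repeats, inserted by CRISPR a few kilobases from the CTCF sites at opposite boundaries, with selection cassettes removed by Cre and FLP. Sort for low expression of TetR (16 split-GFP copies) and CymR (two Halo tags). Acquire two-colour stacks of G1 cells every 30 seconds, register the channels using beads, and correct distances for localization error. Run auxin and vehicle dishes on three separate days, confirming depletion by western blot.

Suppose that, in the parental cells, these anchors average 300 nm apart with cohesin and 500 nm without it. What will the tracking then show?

Let's put the tags beside the domain. Each array is roughly 4–8 kb and sits a few kilobases from its anchor, together about 1–2% of 918 kb. Even an independent 50 nm offset at each end adds in quadrature, turning 300 nm into about 308 and 500 into about 505.

Could the bound repressors obstruct cohesin or stick together? A fully loaded TetO array could carry a few thousand GFPs, so it is bulky. But we sort for low expression, use different repressors at the two ends, and remove the transcribed cassettes. Any stalling would also occur close to where CTCF already stops cohesin, so it should change the separation little.

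Next we compare noise with signal. A distance error of roughly 100 nm would inflate the values to about 316 and 510 nm, and we correct for that. Each stack takes seconds, giving motion of probably tens of nanometres, also small beside the 200 nm difference.

We should therefore see about 300 nm with vehicle and 500 nm after depletion, with individual traces fluctuating widely and the distributions overlapping. Cohesin shortens the mean anchor separation by about 40%, much as in the parental cells.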